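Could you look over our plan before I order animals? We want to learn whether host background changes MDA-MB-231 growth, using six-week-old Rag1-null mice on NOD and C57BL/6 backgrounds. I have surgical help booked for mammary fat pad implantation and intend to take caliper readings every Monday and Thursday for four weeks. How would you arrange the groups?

Most people would start with the fat pad alone, because it is the natural site. For your question, that can hide a real difference. These cells form larger flank tumors in NOD than in C57BL/6, with no detectable strain gap in the fat pad. Nor is the flank always the revealing site, as the effect of losing host integrin α11 is detectable only in the fat pad.

Order age-matched females for four groups: NOD flank, NOD fourth fat pad, C57BL/6 flank and C57BL/6 fourth fat pad. Ask your surgeon to match the implantation procedure and pain relief across sites, so that surgery does not vary along with location. Give every mouse 2.5 million cells from the same harvest in 100 µL of Dulbecco's phosphate-buffered saline.

Keep your calipers for monitoring, but they can mismeasure fat pad tumors, so confirm placement and take excised weights at four weeks. Estimate the strain ratio at each site and test the strain-by-site interaction. If the fat pad groups look alike, write "no detectable strain difference in the fat pad" and present the flank result beside it.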